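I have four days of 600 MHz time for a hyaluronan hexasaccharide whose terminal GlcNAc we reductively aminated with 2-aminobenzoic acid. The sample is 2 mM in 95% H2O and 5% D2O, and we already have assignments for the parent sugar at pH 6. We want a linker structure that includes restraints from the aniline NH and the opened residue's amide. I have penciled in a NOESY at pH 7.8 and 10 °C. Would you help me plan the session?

Spend the first day finding the pH, and expect it to be nearer 9.4 than 7.8. Your value is what general exchange rates suggest, but the aniline NH apparently needs more base to slow its exchange, and this amide persists further into base than those rates imply. The support for 9.4 is limited to the tetrasaccharide, and buffer and temperature may move it.

1. At 10 °C, collect 1D spectra at pH 6, 7, 8 and 8.5, then every 0.3 unit up to 10.
2. Note the height and width of each linker NH. Exchange at rate k contributes about k/π hertz of broadening. Run the long NOESY where the limiting signal is at its best.
3. Obtain proton and carbon assignments there and at pH 6. Matching shifts justify extending the structure to neutral solution, while large changes mean it may hold only in base.
4. Use your existing parent assignments to identify unperturbed residues, which can keep their known conformations. Do not make the parent alkaline, as it may epimerize.
5. Fit the opened residue as an ensemble, using its own NOEs and three-bond couplings.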